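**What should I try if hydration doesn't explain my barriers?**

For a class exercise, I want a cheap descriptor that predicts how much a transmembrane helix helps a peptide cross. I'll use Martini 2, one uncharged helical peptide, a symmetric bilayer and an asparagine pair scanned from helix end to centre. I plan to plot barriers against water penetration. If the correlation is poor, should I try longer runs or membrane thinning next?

**Best answer**

Your descriptor registers help only when it comes with a particular side effect. Measures like that go blind wherever the activity and the side effect part company. Embryologists meet this in the late chick tailbud, where retinoic acid signalling barely shows with the usual target gene but does with another, possibly because different receptors read the two.

Water is your usual target. Helices that help without wetting the core would have lower barriers than predicted, and you might dismiss them as outliers. Longer runs wouldn't remove that bias, and thinning shares it.

Try lipid tails next. Polar residues near the midplane can deplete them, easing crossing without drawing water in. Thus hydration peaks at intermediate depth while the barrier generally keeps falling.

From helix-only runs of at least 1 µs, average the tail beads within 2.0 nm laterally and 0.5 nm of the centre, and subtract that from a polyleucine value. Plot this and excess water against depth, with replica errors. Experience elsewhere is mixed, so test both against your own barriers before combining them into a score.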